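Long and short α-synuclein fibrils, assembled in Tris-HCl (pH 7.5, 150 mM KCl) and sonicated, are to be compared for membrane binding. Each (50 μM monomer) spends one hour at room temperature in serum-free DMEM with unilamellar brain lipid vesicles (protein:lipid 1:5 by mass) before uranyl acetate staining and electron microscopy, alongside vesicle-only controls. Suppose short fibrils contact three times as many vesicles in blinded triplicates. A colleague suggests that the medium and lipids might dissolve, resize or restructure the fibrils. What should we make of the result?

The telling detail is that the DMEM is serum-free. It supplies no proteases or serum proteins, and its ionic strength and pH are close to those of the assembly buffer, so the fibrils mostly experience an exchange of potassium for sodium. Could they nevertheless change enough to produce a threefold difference? At 50 μM, the protein is well above the roughly low-micromolar monomer concentration that coexists with fibrils, and subunits leave the ends slowly, so little can dissolve in an hour. There is little free monomer to support growth and no sonication to cause further breakage. Lipids can influence how α-synuclein assembles, but they are very unlikely to refold a finished amyloid core in an hour at room temperature. Both samples also receive the same treatment, and gross resizing would be visible in the micrographs being scored.

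The result therefore stands. Short fibrils contact about three times as many vesicles per mass of protein, as we would expect if their more numerous ends favor membrane binding.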